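A fly researcher naturally assumes that a "brain-specific" genetic driver acts only in the brain. Yet many also label the nerve cord, and a fall in sleep that resembles the brain's own rebound can probably arise there. A reputation for selectivity says nothing about places left unexamined.

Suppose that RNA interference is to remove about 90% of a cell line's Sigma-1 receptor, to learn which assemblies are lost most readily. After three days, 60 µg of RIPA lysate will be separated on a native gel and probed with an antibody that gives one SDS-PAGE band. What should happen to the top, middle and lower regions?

The tool is being used beyond its original inspection, where additional targets can pass for the intended one. Denatured proteins are the familiar brain, and native complexes the unexamined cord. Signal from anything else would resist knockdown and masquerade as an unusually stable receptor pool.

Expect the middle and lower regions to weaken while the top changes little. This location is known from experience with the system: at heavy loads the top can persist even in knockouts, although it fades at lighter ones. Treat it as probably non-specific, of unknown origin.

Include knockout lysate, and compare 25 with 60 µg. Confirm that the antagonist BD-1047, given to cells at 2 µM for three hours, shifts lower signal into the middle. Measure depletion only in those knockout-sensitive regions, the protomers and oligomers respectively.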